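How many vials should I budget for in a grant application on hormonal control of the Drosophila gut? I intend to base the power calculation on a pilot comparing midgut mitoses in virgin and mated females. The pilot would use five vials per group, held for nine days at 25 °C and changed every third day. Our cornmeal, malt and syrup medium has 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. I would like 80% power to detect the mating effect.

Your budget depends most on the difference the pilot gives you. For 80% power at a two-sided 5% level, vials per group are roughly 16 × (s/d)², where s is the standard deviation among vial means and d is the difference between groups. Halving d quadruples the bill.

That makes it risky to feed the counts straight into the formula. At one facility using your recipe, vials of virgin females repeatedly develop a mucous film on the food. The film is suspected of raising gut cell division, and a raised virgin baseline would shrink d. Build the pilot this way.

1. Keep the density, temperature and transfer schedule that the funded work will use. Examine every food surface on all nine days, and record film by vial and group.

2. If all vials stay clear, keep your medium and go to step 6.

3. If film shows up, run virgin and mated females on two foods at once: yours, and yours with Nipagin at 3 g per litre of water. Give both the same amount of solvent. The stronger recipe is workable, and this comparison will tell you whether it is any better.

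4. Record film, mitoses, survival and egg laying, treating each vial as one replicate. Compare mitoses in film-free mated vials on the two foods, since a difference there points to an effect of the preservative.

5. Adopt the new food for both groups if film and virgin mitoses fall without side effects. If film clears while counts hold steady in both groups, it is unlikely to have biased d. If it lingers or side effects emerge, try fresh standard food every one or two days for both groups and reassess.

6. Calculate s and d under the conditions you have chosen. If only virgins had film in the first pilot, base the application on a film-free repeat.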